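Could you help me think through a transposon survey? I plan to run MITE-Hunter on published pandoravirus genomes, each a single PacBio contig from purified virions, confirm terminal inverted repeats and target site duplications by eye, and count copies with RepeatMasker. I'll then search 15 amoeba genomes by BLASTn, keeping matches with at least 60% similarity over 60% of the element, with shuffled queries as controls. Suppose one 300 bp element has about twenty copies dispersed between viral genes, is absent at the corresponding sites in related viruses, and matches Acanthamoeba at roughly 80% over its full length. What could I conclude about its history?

Let's draw the viral genome as a line, mark our twenty copies, and put the related viruses underneath with their empty sites. First we ask whether the copies really belong on that line. These viruses grow in Acanthamoeba, so host DNA could survive purification and enter an assembly. But we would need about twenty separate misjoins, each placing just 300 bp of host sequence neatly between viral genes. PacBio reads span such an element and both flanks easily, and contamination would more likely give separate contigs or long host segments. Copies taken from the culture host should also match their source almost perfectly. We can dismiss this explanation.

Next we ask whether the sharing could be coincidence or ancient inheritance. An 80% match over 300 bp of complex sequence is far beyond chance, whatever our permissive cutoff admits elsewhere. An old element could have been lost from the relatives, but that would require many independent, clean deletions. If the empty sites carry one copy of the target sequence and the filled sites carry two, insertion is much simpler.

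Finally, we shouldn't draw the arrow too quickly. Similarity has no direction, and our fifteen amoebae may not include the actual partner. The 20% divergence could reflect time since transfer or an unsampled donor, so it won't give us a date.

We can conclude that the element colonised this viral lineage, most likely multiplying there after the split from the sampled relatives, and that its family probably moved horizontally between amoebae and viruses. Host to virus is plausible but unproven. Viral copies nested within a more diverse amoebal family would support that direction. Since a MITE encodes no transposase, we should also search both genomes for an autonomous partner with matching terminal repeats. The copies demonstrate past mobility, though not necessarily activity today.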